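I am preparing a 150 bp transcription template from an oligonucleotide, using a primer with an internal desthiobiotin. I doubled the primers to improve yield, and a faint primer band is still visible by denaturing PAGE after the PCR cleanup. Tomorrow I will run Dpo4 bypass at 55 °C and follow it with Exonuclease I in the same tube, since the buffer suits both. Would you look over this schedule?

Column-purify immediately after bypass, then digest the eluate in 1X ThermoPol buffer. Your faint band means there are primers available to anneal to each other at 37 °C, where Dpo4 can turn them into duplex dimers that Exonuclease I cannot degrade. Digestion may lose that race, whereas removing the polymerase and dNTPs prevents extension altogether. Brief heating will not disable Dpo4.

Save the single-tube schedule for batches with undetectable primers. Nobody has established how much primer is tolerable, so inspect your final gel for new bands below 150 bp.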